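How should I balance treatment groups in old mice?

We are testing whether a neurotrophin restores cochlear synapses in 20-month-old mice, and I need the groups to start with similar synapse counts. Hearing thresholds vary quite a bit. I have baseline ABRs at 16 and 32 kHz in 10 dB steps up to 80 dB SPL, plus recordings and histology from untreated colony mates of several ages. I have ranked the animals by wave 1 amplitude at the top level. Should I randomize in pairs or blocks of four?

Either works, but redo the ranking first, using wave 1 amplitude at 60 dB SPL. With widespread age-related loss, it predicts synapse counts better than the 80 dB amplitude or a growth slope, even when thresholds differ. Check that your poorest ears show a measurable peak, adding averages if necessary. Regress the colony mates' counts on their 60 dB amplitudes at matching frequencies, predict counts for your study animals, and block on those predictions. Support for this level comes from one strain, so compare 60 with 80 on held-out colony mates.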